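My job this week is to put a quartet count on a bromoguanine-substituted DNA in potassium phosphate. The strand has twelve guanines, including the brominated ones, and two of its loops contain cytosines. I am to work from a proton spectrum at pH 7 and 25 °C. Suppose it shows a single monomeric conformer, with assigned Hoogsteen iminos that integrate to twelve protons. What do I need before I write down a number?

Loop cytosines make me think of the AQU fold, where the quartet they cap loses its imino signal around neutral pH and the count comes out one short. That matters when there are guanines left over that could form an unseen layer. Here, twelve guanines in a monomer allow three quartets at most, and twelve assigned iminos would account for all three. Adding acid could not uncover a fourth, because there is nothing to build it from. I will use the pH 7 spectrum, divide twelve by four, and record three quartets.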